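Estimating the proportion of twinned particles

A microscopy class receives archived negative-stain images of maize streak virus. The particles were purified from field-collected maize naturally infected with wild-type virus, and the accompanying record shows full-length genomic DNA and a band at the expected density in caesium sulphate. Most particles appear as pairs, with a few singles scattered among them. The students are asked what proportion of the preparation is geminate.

These particles come from a natural wild-type infection, which yields almost entirely true geminates. Counting pairs becomes unreliable when coat protein is expressed separately alongside full-length DNA. In that setting, two distinct shells can form a double that bands normally even if the geminate interface is defective, so only straight, full-width junctions qualify. The field material gives no reason for that concern. The students should count pairs and singles in random fields, treat each pair as one particle, and report pairs divided by the total as the geminate fraction.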